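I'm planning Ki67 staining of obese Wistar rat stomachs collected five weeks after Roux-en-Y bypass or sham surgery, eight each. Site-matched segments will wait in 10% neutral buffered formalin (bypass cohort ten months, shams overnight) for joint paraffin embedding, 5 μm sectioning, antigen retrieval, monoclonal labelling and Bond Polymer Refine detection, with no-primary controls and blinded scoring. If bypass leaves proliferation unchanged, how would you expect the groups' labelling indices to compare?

A labelling index reflects both how many cells are cycling and how much antigen remains detectable. Formalin continues to cross-link tissue during storage, and Ki67 staining is sensitive to prolonged fixation. A few extra days would probably matter little, but after ten months, retrieval suited to overnight fixation is unlikely to recover the full signal. Weakly positive nuclei will fall below the scoring threshold, reducing the count as well as the intensity.

Because fixation time coincides exactly with surgical group, this loss would resemble a treatment effect. Joint embedding and staining cannot undo it, and no-primary controls reveal only background, so they would look clean regardless. Stronger retrieval might restore some staining without establishing equivalence.

With proliferation truly unchanged, the bypass group should therefore show a lower labelling index than the shams, probably substantially lower and possibly with nearly negative sections. Both groups should instead be fixed for the same period, about 24 hours, embedded promptly and stored as paraffin blocks, with fresh sections cut for joint staining. If the bypass tissue has already spent months in formalin, a reliable comparison needs new, matched material.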